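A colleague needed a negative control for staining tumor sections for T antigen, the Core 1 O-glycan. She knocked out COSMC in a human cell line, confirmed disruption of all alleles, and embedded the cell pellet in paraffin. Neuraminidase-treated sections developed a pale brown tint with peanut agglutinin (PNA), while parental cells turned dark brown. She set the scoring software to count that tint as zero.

This threshold may discard real antigen. Human cells without COSMC can apparently still make some Core 1, since the supposed pseudogene COSMC2 seems to give the synthase, C1GALT1, weak chaperone support. Sequencing therefore cannot certify the tint as background.

She should process a C1GALT1 knockout of the same line identically and take zero from that pellet. If her original pellet stains darker, it probably retains Core 1, and additionally deleting COSMC2 would test the cause. Only lectin evidence from a few lines supports this backup, so her own comparison matters.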